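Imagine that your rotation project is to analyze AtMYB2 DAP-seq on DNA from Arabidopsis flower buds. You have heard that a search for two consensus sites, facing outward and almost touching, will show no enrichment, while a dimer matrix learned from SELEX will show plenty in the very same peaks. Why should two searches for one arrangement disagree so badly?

Nearly everyone begins by writing the monomer consensus twice and searching for the pair. That assumes each copy keeps its preferences beside a partner. For this protein, the assumption holds in outward-facing sites with gaps of seven to ten bases. At zero or one, however, one half can prefer entirely different bases. You are then searching for the wrong word, and can overlook the commonest dimer site. A matrix learned across the whole site, with both halves free, records what the protein really selects.

Does the altered half explain the matrix's entire advantage? This comparison can't tell you. The matrix also tolerates mismatches and is specific to this protein, and those features may supply part of the gain.

So test the half itself. Change its informative bases in the matrix and scan again, expecting matches to drop severalfold. If they scarcely drop, the normal half may be doing the work. Then confirm the dimer by gel shift. For your rotation, count strings at the wide gaps and use SELEX matrices at the tight ones.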